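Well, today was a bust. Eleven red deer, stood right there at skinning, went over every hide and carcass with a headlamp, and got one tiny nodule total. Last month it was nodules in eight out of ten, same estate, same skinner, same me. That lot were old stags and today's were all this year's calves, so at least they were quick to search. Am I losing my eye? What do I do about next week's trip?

Your eye is fine. Calves have had at most one season of fly bites, and the worms take months to grow into noticeable nodules, while old stags have had years to accumulate them. One tiny nodule in eleven calves is unsurprising, and spotting it suggests you were searching well.

Ring the estate now and ask what they expect to shoot next week. If you need worms, go on a day with adults, the older the better. Mature hinds are worth the trip if the stags are finished. If it's calves again, move the visit or ask the skinner to save nodules from any adults, bagged by animal with age, sex and body site. Freezing is fine for DNA, but have them chilled and collected promptly for morphology.

Keep the same search routine, running your fingers over the back, flanks and rump on both hide and carcass, since small nodules can be easier to feel than see. I'd only ask someone to double-check your technique if a run of old animals also came up blank.

If you're estimating prevalence, keep sampling calves and report the age classes separately. Either way, record all eleven, zeros included, and keep that little nodule in ethanol. If it proves to be Onchocerca, it shows transmission within that calf's short lifetime, which the stags couldn't tell you.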